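A hasty reader takes the best-scoring clustering of neural responses to show how many task variables the neurons encode. It tends to show too few, probably in part because correlated variables produce neighbouring clusters that merge and are counted once.

Similarly, a circular clone of environmental DNA can hold two unrelated inserts and two copies of the carrier vector. Short-read assembly collapses the identical copies, and two pieces are credited to one insert. Both analyses mistake an unresolved group for a single thing.

**Exercise.**

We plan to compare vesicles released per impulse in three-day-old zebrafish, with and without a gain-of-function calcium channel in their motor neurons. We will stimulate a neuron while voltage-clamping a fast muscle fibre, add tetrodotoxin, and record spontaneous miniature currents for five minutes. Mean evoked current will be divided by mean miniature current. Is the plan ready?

**Solution.** Not quite, since nothing establishes that a miniature event is indivisible. Vesicles fusing together would merge like the neural clusters, and their combined current would be credited to one vesicle, as both inserts were to one fragment. Mutant release would be underestimated.

This is only a suspicion in fish. At comparable fly synapses, though, minis remain inflated, probably by multivesicular release, even when tetrodotoxin or calcium-free saline abolishes giant events.

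Longer reads resolve the DNA, but here we must make coincidences rare. Before adding tetrodotoxin, lower calcium for each genotype separately until about 80% of impulses release nothing, confirming that the neuron still fires. Gather about 100 successes and locate the first amplitude peak above the failures. It should stay put when calcium falls further. If the minis exceed it, use that peak as the divisor.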